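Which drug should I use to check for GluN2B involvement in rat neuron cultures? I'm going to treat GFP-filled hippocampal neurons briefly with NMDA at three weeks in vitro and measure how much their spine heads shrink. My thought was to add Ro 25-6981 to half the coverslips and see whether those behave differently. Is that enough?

Add a conantokin-G group. In acute hippocampal slices from juvenile mice, NMDA-induced shrinkage needs GluN2B but carries on under Ro 25-6981, even with receptor current halved. Conantokin-G, which competes with glutamate at GluN2B, prevents most of it there when present at 2 µM from 40 minutes before recording to the end.

This isn't established for cultures, so interleave coverslips given vehicle, Ro 25-6981 and conantokin-G. If conantokin-G alone protects spines, your answer hinges on the inhibitor. Run all three groups, and treat conantokin-G as your main test.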